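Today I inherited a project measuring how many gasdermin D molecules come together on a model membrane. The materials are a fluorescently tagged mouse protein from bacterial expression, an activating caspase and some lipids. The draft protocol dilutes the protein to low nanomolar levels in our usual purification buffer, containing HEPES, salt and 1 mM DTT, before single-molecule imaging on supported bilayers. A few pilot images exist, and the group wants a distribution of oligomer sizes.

A histogram made straight from the pilot images could describe a small surviving population and pass it off as normal assembly. At these protein concentrations, 1 mM DTT can strongly reduce stable membrane binding, and whatever fails to insert can be rinsed off. I might never see excess monomers to warn me.

My first and biggest job is thus to get reductant out of the dilutions and incubations. Swapping in TCEP or 2-mercaptoethanol would not help. I will use plain neutral HEPES-buffered saline and calculate carryover as stock concentration over dilution factor, for the caspase as well as the gasdermin. I know of no safe threshold, so I will exchange buffers as needed and titrate anything I cannot remove.

Second, I should learn what we thought we were protecting. Protein from E. coli may already be S-acylated, mostly on Cys192. I will cap free thiols with N-ethylmaleimide, open thioesters with hydroxylamine, capture the new thiols and immunoblot, with C192A and a hydroxylamine-free sample for comparison. Naming the fatty acid would take mass spectrometry.

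Third, I will give 2 nM cleaved protein an hour with phosphatidylcholine liposomes carrying 1 mol% PI(4,5)P2, then make the bilayer. Any dilution to relieve crowding comes after that hour, since diluting earlier changes the sizes.

Fourth, I will count spots per area and multiply back by that dilution. Parallel samples will contain uncleaved protein or cleaved protein with 1 mM DTT, and I expect fewer spots in each. Results elsewhere are inconsistent and the mechanism is unsettled, so I need to see how our own preparation responds.

Last comes brightness. I will fit Gaussians centered on whole-number multiples of a single fluorophore's signal and correct for tags that stay dark. I anticipate mainly dimers and trimers. The group will get density and size as separate results, and I will not claim working pores from density alone.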